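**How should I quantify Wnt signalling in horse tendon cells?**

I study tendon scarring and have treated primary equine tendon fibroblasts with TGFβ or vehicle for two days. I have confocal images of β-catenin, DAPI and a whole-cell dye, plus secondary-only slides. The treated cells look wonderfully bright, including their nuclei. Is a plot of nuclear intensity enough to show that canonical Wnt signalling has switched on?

**Best answer:** No. TGFβ can increase β-catenin everywhere in a fibroblast, even the dephosphorylated "active" form, without switching on Wnt transcription. Subtract each compartment's secondary-only background, then divide every cell's nuclear mean by its cytoplasmic mean. This cancels proportional brightening. Compare with vehicle within each experiment.

Real activation, as with APC knockdown, should lift both nuclear intensity and this ratio. Brighter cells with a flat or lower ratio indicate accumulation without nuclear enrichment. Findings differ between labs, and horse cells may behave differently, so check AXIN2 expression too.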